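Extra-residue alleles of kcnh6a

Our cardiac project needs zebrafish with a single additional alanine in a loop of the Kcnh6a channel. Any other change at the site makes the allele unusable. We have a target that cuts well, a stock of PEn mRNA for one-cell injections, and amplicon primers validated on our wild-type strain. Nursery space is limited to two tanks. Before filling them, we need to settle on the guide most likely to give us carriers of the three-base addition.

Order the alanine guide as a pegRNA carrying a short homology arm. This choice matters most, because a springRNA leaves the second junction to error-prone end joining and tends to give only a fraction as many exact alleles.

1. Mark the cut on the PAM-containing strand. Reverse-complement about 13 nt downstream to make the homology template and 10–13 nt upstream to make the primer-binding site. The copied arm probably fixes the far junction by annealing.
2. Join the scaffold, homology template, reverse-complemented alanine codon and primer-binding site in that order. Resist lengthening the extension, as this can cost insertions.
3. Do not substitute an abasic springRNA. Blocking scaffold read-through helps in human cell lines, but in fish embryos it removes bad alleles without a detectable increase in good ones. The reason is unknown.
4. Inject an end-protected synthetic guide with our mRNA, then hold the embryos at 32°C. Protection slows guide decay, and for three bases mRNA roughly matches ribonucleoprotein while causing fewer indels. For a longer insert, start with ribonucleoprotein.
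5. Amplify and sequence around ten embryos separately, so that one unusual injection cannot decide the matter. Score each read as exact, imprecise insertion, indel only or unedited.
6. Record yield (exact reads over all reads) and precision (exact reads over edited reads), and allocate the tanks by yield. Halving the edited total doubles precision even if no additional alanine allele has been made.
7. Outcross the adults and sequence their progeny, because transmission has to be measured in its own right.

Only a few loci support these expectations, and a slight spacer benefit is still possible. To check at kcnh6a, include springRNAs with and without the spacer in step 5. If indels harm the injected fish, consider the nickase PE2, which is cleaner but usually inserts less often.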